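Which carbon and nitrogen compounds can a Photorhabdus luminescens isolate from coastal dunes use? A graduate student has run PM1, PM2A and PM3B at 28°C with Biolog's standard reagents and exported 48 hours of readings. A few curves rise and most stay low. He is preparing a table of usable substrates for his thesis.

A quick table could list usable substrates as unusable. Color accumulates through respiration, which requires a tolerable fluid, carbon and nitrogen together. A blank therefore counts against a substrate only when the other requirements are met.

The standard IF-0a reportedly fails the first, inhibiting Photorhabdus growth and respiration. Substitute ammonium-free M9 at pH 6.8, containing 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye Mix A.

Next, supply whichever element is not being tested. Carbon plates take 0.05% w/v Casamino Acids, because the strains studied could not use inorganic nitrogen. Nitrogen plates take 20 mM D-mannose, with glutamate as the positive control.

Adjust 48-hour LB colonies to 85% transmittance in each mix, dilute 1:100, and dispense 100 µL per well. Read triplicates every 15 minutes for 48 hours at 28°C. A consistent excess over the negative control now indicates substrate-driven respiration.

Evidence for the inhibition is slight, so compare both fluids with matched cells, dye and both supplements.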